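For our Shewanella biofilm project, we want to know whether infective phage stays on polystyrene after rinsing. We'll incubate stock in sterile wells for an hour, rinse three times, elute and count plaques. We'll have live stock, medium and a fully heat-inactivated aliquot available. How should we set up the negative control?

A disabled preparation makes me ask whether it could still move the readout, since an active control distorts any comparison with it. A "harmless" fluorescent protein, for instance, can kill vulnerable cells and mask another protein's toxicity. Similarly, heated phage stock can increase biofilm, hiding stimulation and exaggerating removal. Reports are mixed, so in staining assays you should check it against a plain-medium baseline.

But that requires bacteria building a film. Your wells are sterile, and you are counting infective particles, which fully inactivated stock cannot supply.

Use the heated aliquot as usual. Match its dilution and volume to the live stock, take both through the same rinses, and report plaque-forming units recovered per well.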